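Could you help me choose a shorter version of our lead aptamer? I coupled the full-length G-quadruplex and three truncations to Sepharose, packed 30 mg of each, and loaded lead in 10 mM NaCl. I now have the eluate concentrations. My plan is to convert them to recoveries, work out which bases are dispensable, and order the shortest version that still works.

Repeat the extractions before choosing. In dilute NaCl, DNA sorbents retain lead regardless of sequence, so an inactive truncation could look successful. Suppress that background by conditioning and loading in 5 mM MgCl₂ alone, pH 6.0, then washing with 5 mL of it, all at 4 °C. Include cadmium, cobalt and a poly-T cartridge. Expect roughly 80% lead recovery from a working aptamer and 10% from poly-T. These conditions rest on only two aptamers, so confirm that gap with your parent sequence. Then choose the shortest version that preserves it while rejecting both competitors.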